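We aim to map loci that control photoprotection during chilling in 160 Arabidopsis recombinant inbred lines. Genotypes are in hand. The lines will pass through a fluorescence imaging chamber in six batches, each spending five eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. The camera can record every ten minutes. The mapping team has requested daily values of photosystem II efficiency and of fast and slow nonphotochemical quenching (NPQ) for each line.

**Sampling decision.** We will measure every 60 minutes. Saturating pulses add few photons, but applying them more often can substantially inhibit chilled plants, possibly because they flood the electron carriers while carbon fixation and repair are slow. Ten-minute sampling could therefore lead us to map sensitivity to the measurement and call it cold sensitivity.

**Validation.** The evidence is an unquantified observation, and the threshold is unknown. We will first run both parents through the full schedule beside plants given identical cold and light but pulsed only before dawn. We will compare Fv/Fm daily and ΦPSII once at the end, lengthening the interval if the hourly plants fall behind.

**Acquisition.**

1. Include both parents as references in every batch.
2. Raise the light in stages, allow one acclimation day, and record a warm baseline day before cooling.
3. Record Fo and Fm before each dawn.
4. Record F′ and Fm′ hourly in the light.
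5. Follow each daytime reading with two minutes of darkness and another pulse for Fm″. This captures most fast relaxation, while longer darkness may itself cause stress.

**Traits.** We will calculate the following, averaging daytime values by plant and day:

- Fv/Fm = (Fm − Fo)/Fm
- ΦPSII = (Fm′ − F′)/Fm′
- Total NPQ = Fm/Fm′ − 1
- Fast NPQ = Fm/Fm′ − Fm/Fm″
- Slow NPQ = Fm/Fm″ − 1

Using each morning's Fm excludes quenching that persists overnight. Slow NPQ includes zeaxanthin-related quenching and chloroplast movement, so its loci need not concern photoinhibition.

**Mapping.** For each trait, we will estimate the variance due to batch and genotype, then scan for loci with batch as a covariate. Results for traits dominated by batch will be flagged as unreliable.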